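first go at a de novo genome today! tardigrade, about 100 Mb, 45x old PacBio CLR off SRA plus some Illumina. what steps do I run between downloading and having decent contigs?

Convert the downloads with fasterq-dump, check with seqkit stats that you have about 4.5 Gb of PacBio subreads, and trim the Illumina with fastp. Then assemble the uncorrected long reads:

flye --pacbio-raw reads.fastq --genome-size 100m --threads 16 --out-dir asm

Allow several hours and around 64 GB of RAM. Flye does its own long-read polishing, so follow with one or two Illumina rounds using Pilon or NextPolish.

Next, screen with BlobToolKit, because tardigrade samples often carry bacteria and food. Judge contigs on GC, coverage and taxonomy together. Run BUSCO, QUAST and Merqury, adding purge_dups if size and duplication are inflated.

Roughly 100 Mb with an N50 of several hundred kb is decent, and tardigrades score lowish on BUSCO even when well assembled. If you fall far short, try Canu on the raw reads.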